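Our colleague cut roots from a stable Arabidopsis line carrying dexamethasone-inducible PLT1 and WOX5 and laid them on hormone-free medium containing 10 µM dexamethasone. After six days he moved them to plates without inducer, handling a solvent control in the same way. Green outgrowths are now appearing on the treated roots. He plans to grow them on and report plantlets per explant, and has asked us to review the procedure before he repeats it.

Outgrowths like these arise when tissue takes up dexamethasone from the agar and the activated PLT1 and WOX5 drive its cells to regenerate without added hormones. Supplying the inducer this way exposes the explant wherever it touches the plate.

That exposure causes trouble in stable tomato lines. Their cotyledons and leaves become covered with globular structures that never reach the cotyledonary stage, so induction is better confined to a patch under an alginate bead loaded at 10 µM.

His explants, however, are Arabidopsis roots. These regenerate on 10 µM dexamethasone medium, either with continuous exposure or after a pulse of five to seven days. His six-day treatment falls within that range, and he has no reason to add beads.

He should repeat the procedure as it stands. He can keep the regenerating pieces on inducer-free medium, count the plantlets that develop, and divide by the number of root explants plated. Scoring the solvent control on the same day will show whether the response depends on induction.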